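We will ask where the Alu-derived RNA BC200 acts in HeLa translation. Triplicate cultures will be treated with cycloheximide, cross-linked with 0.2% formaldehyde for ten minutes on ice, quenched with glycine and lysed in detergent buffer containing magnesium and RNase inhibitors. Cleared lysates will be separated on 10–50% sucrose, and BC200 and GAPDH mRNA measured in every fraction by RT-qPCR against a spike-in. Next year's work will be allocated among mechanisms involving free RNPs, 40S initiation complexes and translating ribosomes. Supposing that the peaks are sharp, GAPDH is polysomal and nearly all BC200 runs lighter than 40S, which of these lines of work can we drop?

A gradient reports where most of an RNA sits after lysis and centrifugation. Dropping a mechanism requires the further inference that the RNA does not act anywhere else.

Several technical explanations can be set aside first. Sharp peaks and polysomal GAPDH argue against extensive degradation, ribosome run-off or poor separation, and the spike-in corrects for unequal recovery among fractions. The result therefore supports the conclusion that most BC200 in the cleared lysate is not stably bound to ribosomal particles.

The next issue is whether such binding would have survived. Formaldehyde should help, but 0.2% on ice is mild fixation, and its capture efficiency varies between contacts. GAPDH does not test it, because cycloheximide and magnesium preserve polysomes without any cross-linking. A BC200 particle that briefly touches an initiation complex or ribosome could escape fixation, dissociate during the spin and run light.

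Even perfect capture would leave a problem of proportions. Initiation complexes are short-lived and involve only a small share of the translation machinery. If, for illustration, each BC200 molecule spent one second on such a complex and a minute free, less than 2% would sediment with it, although that contact might be its entire function. The same arithmetic applies to brief encounters with elongating ribosomes. Conversely, the light pool could be active, for instance by sequestering initiation factors or poly(A)-binding protein, or it could simply be a reservoir. All of these mechanisms predict the supposed profile.

Only a model in which most BC200 is a stable component of 40S complexes or polysomes is excluded. Free RNPs are a reasonable place to start, but none of the three lines can be dropped on this result without a real risk of discarding the site of action. The allocation should stay open until a functional test, such as adding BC200 to a HeLa translation extract and comparing 48S formation with elongation, shows which step it affects.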